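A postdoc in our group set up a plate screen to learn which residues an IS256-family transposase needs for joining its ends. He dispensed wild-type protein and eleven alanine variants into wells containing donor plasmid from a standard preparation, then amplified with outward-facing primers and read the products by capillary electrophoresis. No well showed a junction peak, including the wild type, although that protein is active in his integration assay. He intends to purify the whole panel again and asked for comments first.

He should change the donor before remaking any protein. Standard plasmid preparations are mostly supercoiled, which can suppress end joining even when the enzyme favors supercoiled targets for integration. Capillary detection cannot reveal a product that was never made. He should establish the following procedure with wild type, then repeat the screen.

1. Cut the donor once in the backbone, preserving both ends and their flanks, and purify it. This must happen before transposase is added, and it is the change most likely to matter.
2. Use linear donor as the main condition, with equal supercoiled donor in neighboring wells. Make this comparison before adjusting metals or temperature.
3. Include a linear donor with only one end, plus wells with inactive transposase or no protein.
4. Begin with submicromolar enzyme, since a few micromolar may aggregate, and select the incubation length from a time course.
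5. Stop the reactions and linearize the supercoiled samples to limit amplification bias. Run the outward-facing PCR, because joining may be too inefficient to see directly.
6. Look for a peak whose length is the left primer-to-end distance plus the right primer-to-end distance plus a spacer, probably around 6–8 base pairs.
7. Clone the product and screen a few dozen colonies, since true junctions may be a minority. Match each sequenced spacer to the donor flanks. The end whose flank supplied it was attacked, and either end may attack.
8. If junctions remain absent, recheck the protein by integrating precleaved ends into supercoiled target. Use ends longer than about 25 base pairs that include the full subterminal binding site.

The linear preference rests on endpoint PCR with a single enzyme and donor, and it may not extend to other transposases or to cells. He can test it by comparing linear, relaxed circular and supercoiled donors with quantitative PCR.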